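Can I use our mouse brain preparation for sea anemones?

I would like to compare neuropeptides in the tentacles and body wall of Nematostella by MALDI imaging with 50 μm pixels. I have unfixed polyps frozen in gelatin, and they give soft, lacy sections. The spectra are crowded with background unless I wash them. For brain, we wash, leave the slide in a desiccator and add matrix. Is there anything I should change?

A quick run could show patchy tentacle signal that you would read as clusters of neurons when the gaps are really tears. Evaporating wash liquid pulls on fine pores by capillary action, which is the likely reason fragile unfixed sections crack. A nitrogen stream exposes them to the same force.

Try critical point drying, which removes the liquid without drawing a meniscus through the tissue. Your electron microscopy facility may have the equipment. The essential precaution is to **go straight from isopropanol into the dryer**, because it cannot repair a section that dried on the way.

1. Photograph the mounted section.
2. Give it 10 s in ice-cold 150 mM ammonium acetate, followed at once by 30 s in pure isopropanol.
3. Place it wet in the chamber under enough isopropanol to cover it, roughly 10 ml.
4. Run in bone-dry liquid CO₂, slowly for 90 s and then at the normal rate for 30 s.
5. Flush with liquid CO₂ for 4 min. Your machine may need longer to clear the solvent.
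6. Keep it above 31 °C and 1200 psi for 4 min.
7. Ease the pressure down to 550 psi, maintaining warmth so that no liquid CO₂ forms, and vent. Take another photograph.
8. Deposit about 0.2 mg/cm² of α-cyano-4-hydroxycinnamic acid by sublimation.
9. Humidify in a chamber with 1 ml of 5% acetic acid at 85 °C for 225 s to improve extraction.

The evidence is qualitative and limited to planarians, so first process adjacent anemone sections this way and your usual way. Score cracks, lost tissue, peptide intensity and signal beyond the tissue edge. Also confirm that the background has cleared and that familiar peptides fit the anatomy of a nuclear-stained section. If the desiccator leaves your sections intact, keep using it. Lipids and small metabolites would need their own validation, since these solvents may extract them.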